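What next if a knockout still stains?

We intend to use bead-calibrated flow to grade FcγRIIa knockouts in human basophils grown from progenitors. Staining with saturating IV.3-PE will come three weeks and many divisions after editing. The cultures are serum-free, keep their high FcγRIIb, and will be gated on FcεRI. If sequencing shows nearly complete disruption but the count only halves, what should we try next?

Best answer

Most people would blame leftover protein, but many divisions should have diluted that away.

Look instead at measuring a target's disappearance with excess antibody while its near twin remains. High concentrations can drive binding to the twin, creating a floor that no removal of the target will lower. Your floor could be FcγRIIb. You would underestimate the knockout and perhaps discard a good guide RNA.

Before editing again, change the stain, because IV.3 only prefers IIa and can bind IIb at counting concentrations. Chill the cells in azide buffer and add a validated Fc block (Human TruStain FcX is compatible with detection). Give them 15 minutes with unlabelled anti-IIb 2B6 at 10 µg/mL, using the aglycosylated N297Q version, whose Fc binds these receptors poorly. Add IV.3 without washing. Do this in every measurement tube, edited and unedited.

Not all labs see the cross-reaction alike, so test it with and without 2B6, including some fresh blood cells. B cells should lose their staining and monocytes keep theirs. If IIb explains your floor, the edited cells should fall towards background too.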